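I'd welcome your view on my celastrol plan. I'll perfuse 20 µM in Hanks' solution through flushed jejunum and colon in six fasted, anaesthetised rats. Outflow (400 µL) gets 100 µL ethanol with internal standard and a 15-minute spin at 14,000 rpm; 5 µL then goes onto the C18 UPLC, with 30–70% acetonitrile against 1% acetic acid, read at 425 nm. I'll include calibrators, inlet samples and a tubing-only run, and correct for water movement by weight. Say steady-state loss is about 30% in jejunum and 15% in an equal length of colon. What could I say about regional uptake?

Your tubing-only run accounts for drug lost to the apparatus, and weighing accounts for dilution or concentration, so the remaining loss should reflect the gut. I do wonder whether something shed into the perfusate could sit under the celastrol or internal standard peak, since jejunum and colon release different material. It would have to survive the spin, share the retention time and absorb at 425 nm, though. Most proteins, bile salts and metabolites absorb very little there. Bilirubin and haem do absorb, but the segments are flushed, the rats fasted, and the column adds another separation. To create your difference, an interferent would need a signal equivalent to roughly 3 µM of a strongly coloured drug, sustained at steady state. That is implausible for residual traces, so I'd trust the measurements.

Because concentration falls along the segment, the comparison should use the negative logarithm of the fraction remaining. That gives about 0.36 for jejunum and 0.16 for colon, a ratio of roughly 2.2 at equal flow and length. For effective permeability, multiply each by flow and divide by 2πrL, using each segment's own radius, and compare the regions within rats.

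Provided the six animals broadly agree, you could say that both regions take up celastrol from the lumen, and that the jejunum does so about twice as effectively per unit length as the colon under these conditions.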